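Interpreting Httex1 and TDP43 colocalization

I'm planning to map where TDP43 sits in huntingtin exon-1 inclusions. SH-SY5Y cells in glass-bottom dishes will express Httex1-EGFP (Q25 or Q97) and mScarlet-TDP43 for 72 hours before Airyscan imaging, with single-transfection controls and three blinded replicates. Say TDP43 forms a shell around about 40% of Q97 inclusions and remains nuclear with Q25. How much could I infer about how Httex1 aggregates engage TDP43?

You could infer that tagged TDP43 is recruited to the periphery of a substantial subset of expanded Httex1 inclusions in these cells. You could not tell whether it binds huntingtin directly.

A ring around a dense inclusion can be an artefact of antibodies failing to penetrate the core, but mScarlet is genetically encoded, so that does not apply here. Your single transfections check for bleed-through and for TDP43 forming similar structures alone, while Q25 ties the redistribution to polyglutamine expansion. The shell would therefore be a credible localization.

It would fit TDP43 accumulating on an already formed core better than uniform co-aggregation, although a single 72-hour image cannot establish the order. Airyscan resolves roughly 140 nm, far above the distance of molecular contact, so direct binding would look the same as association through RNA, other proteins or surrounding membranes. Report it as peripheral recruitment in about 40% of Q97 inclusions under overexpression, and use time-lapse imaging if you want to know which arrives first.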